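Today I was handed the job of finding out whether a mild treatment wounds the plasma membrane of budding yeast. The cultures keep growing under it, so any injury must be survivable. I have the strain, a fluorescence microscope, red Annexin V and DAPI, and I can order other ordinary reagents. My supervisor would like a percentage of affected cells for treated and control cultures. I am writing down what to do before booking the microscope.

My first decision is what counts as affected. Annexin V finds exposed phosphatidylserine, which yeast also show at their former budding sites. With roughly every second cell scarred, I could have a large background. Taking away the control percentage would not rescue me, because treatment might change how many mothers there are or injure ones that stain anyway. I need to see the scars, so I will order Calcofluor white.

1. I will grow treated and mock cultures side by side, trying three hours first.
2. I will digest both at room temperature in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T. Starting from 60–90 minutes, I will find a time that admits the probe and preserves scars.
3. I will stain for 20 minutes with Annexin V, follow with Calcofluor, and capture both channels from the top to the bottom of each cell.
4. I will examine the chitin at every patch. If it forms a ring, I ignore the patch as a scar. If it forms a spot, I keep the patch, because wounds gather chitin as well. Lysed or completely stained cells go in another column.
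5. I will compute 100 × (cells with one or more patches away from scars) / (all cells scored) for each culture.

The scar signal is not well established across strains. I should see mock patches mostly at rings and treatment-induced patches at spots before trusting my scoring.

DAPI has the opposite weakness, since holes apparently close before much enters. Closure depends on calcium, so I will set up four tubes of undigested cells in DAPI medium: plain, treated, 20 mM EGTA, and treated with EGTA. After 15 minutes, heavy staining in just the fourth would point to wounding with quick repair. EGTA might also weaken cells, so this is only confirmation.

My supervisor will get the percentage exposing phosphatidylserine outside scars, which need not include every cell ever injured.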